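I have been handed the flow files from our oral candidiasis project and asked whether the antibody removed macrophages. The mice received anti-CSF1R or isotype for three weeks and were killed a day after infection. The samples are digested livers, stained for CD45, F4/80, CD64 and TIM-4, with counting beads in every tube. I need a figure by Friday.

Can I expect ordinary macrophage depletion? I couldn't in acutely infected tongue, where about four days of blockade removes Langerin⁺ dendritic cells but leaves Langerin⁻ macrophage-like cells near control numbers. Those dendritic cells are also CD64-high, so their disappearance can pass for macrophage loss.

But these are livers. Kupffer cells depend on CSF1R, and this panel is well established for them. I'll gate CD45⁺F4/80-high CD64⁺TIM-4⁺ cells, convert events to absolute counts with the beads, and compare against isotype. A large drop will mean that macrophages were depleted.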